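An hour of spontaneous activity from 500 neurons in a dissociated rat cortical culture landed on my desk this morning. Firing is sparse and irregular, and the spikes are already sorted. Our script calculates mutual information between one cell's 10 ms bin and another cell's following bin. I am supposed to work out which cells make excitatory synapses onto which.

The script's score has no sign, so its upper tail may be packed with anticorrelated, mostly unconnected pairs. I'll plot score against lagged correlation and keep only the positive side before thresholding. If the negative side is crowded, I could gain severalfold in connections at fixed precision, more than background removal is likely to offer. Should timing prove precise and delays variable, I'll first scan with 1 ms bins and sign each pair at its cross-correlation peak, lest I discard real synapses. That variant is untested, so it needs a simulation check.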